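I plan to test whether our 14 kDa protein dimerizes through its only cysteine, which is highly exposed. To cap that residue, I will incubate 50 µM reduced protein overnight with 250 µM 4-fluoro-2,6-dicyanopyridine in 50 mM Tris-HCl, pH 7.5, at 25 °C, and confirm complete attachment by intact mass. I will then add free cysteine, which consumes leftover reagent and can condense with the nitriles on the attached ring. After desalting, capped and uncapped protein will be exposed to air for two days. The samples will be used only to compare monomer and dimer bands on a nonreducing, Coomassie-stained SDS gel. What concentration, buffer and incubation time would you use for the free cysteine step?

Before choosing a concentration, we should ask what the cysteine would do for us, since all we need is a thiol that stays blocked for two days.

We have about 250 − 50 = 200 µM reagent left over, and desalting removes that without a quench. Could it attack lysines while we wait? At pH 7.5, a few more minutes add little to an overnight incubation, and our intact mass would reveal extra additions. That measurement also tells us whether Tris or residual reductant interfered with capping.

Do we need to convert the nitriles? That depends on whether the gel could tell the products apart. The protein's sulfur is tied up in a thioether whether neither, one or both nitriles have condensed, so none of those forms can make a disulfide. Each condensation adds only about 0.1 kDa, while we are distinguishing a 14 kDa monomer from a 28 kDa dimer. Even a mixture would run as monomer, so we have no reason to drive that reaction to completion.

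The cysteine step can therefore stay a routine quench. Once the intact mass confirms capping, we add freshly dissolved, neutralized cysteine to 5 mM, a 25-fold excess over the leftover 200 µM reagent, in the existing 50 mM Tris-HCl, pH 7.5, and leave it for one hour at 25 °C. Our one precaution is to desalt both samples thoroughly into the same thiol-free buffer, because residual cysteine could form a mixed disulfide with uncapped protein and suppress its dimerization.

We then expose both to air at matched concentrations. If this residue is responsible, we expect dimer in the uncapped lane and essentially only monomer in the capped one. We can be confident that the extent of nitrile conversion will not change that reading.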